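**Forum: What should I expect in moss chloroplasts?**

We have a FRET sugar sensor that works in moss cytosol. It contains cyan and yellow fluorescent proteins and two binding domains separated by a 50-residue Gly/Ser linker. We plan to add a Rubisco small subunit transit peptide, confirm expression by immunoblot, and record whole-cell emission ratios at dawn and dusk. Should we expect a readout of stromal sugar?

**Best answer.** Your checks establish that the protein is made, but its job lies beyond a membrane. Properly labelled proteins can fail to complete such trips, because transport has demands of its own. In isolated leaf cells, darkness can halt a protein before the chloroplast's internal membranes, probably by weakening their proton gradient.

If your sensor stops outside the chloroplast, you could be recording cytosolic sugar and missing a stromal rhythm.

I would suspect the linker. The NADPH sensor NTRC–roGFP2 fails to accumulate in chloroplasts or mitochondria with 45 flexible residues, yet reaches both with 30. The cause is unknown, and that is no universal limit, so yours needs testing. Before trying stronger transit peptides or different linker compositions, compare lengths of about 30, 40 and 50 residues behind the same peptide. Image each against chlorophyll. Because excessive shortening could hinder contact between the domains, choose one that both localises and still responds to sugar.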